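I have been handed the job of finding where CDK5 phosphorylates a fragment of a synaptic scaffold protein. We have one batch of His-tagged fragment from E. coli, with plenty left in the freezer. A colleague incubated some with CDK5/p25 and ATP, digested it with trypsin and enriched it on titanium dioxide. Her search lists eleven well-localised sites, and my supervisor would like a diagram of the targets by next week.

Drawing all eleven now could credit CDK5 with phosphates it never added. Protein from bacteria can yield phosphosites without added kinase, and good scores cannot tell me their origin. Background might make up as much as half of a list, although experience differs between laboratories, so I must measure ours.

What I need most is this same batch incubated with ATP alone. One tube will not do, because weak sites come and go between runs. I will prepare three reactions without CDK5 and three with it, then digest, enrich, measure and search them identically, injecting the controls first.

I will count detections per site across all covering peptides. I will also extract peak areas from every run, even where nothing was identified, and normalise them to β-casein added before digestion.

A site goes on my diagram if it appears reproducibly with CDK5 and is absent from controls, or rises above them well beyond replicate scatter. Uncertain increases stay provisional, and unchanged sites get no attribution. I will print the control results beside each one.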